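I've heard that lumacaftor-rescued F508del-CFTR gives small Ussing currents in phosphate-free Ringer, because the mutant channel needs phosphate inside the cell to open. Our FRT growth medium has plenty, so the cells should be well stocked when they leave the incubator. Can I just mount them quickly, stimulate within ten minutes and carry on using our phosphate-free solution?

Don't rely on speed. Intracellular phosphate helping the channel open is only one possible explanation. Omitting the salts might instead alter potassium, pH or free calcium, which stored phosphate wouldn't fix. You would still risk a current roughly 2.5- to 4-fold lower, and normalizing to wild-type shouldn't repair it, since wild-type doesn't detectably change.

Keep apical sodium, as sodium-coupled uptake probably contributes. Put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in the recording Ringer itself, and report the rescue as measured in that buffer.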